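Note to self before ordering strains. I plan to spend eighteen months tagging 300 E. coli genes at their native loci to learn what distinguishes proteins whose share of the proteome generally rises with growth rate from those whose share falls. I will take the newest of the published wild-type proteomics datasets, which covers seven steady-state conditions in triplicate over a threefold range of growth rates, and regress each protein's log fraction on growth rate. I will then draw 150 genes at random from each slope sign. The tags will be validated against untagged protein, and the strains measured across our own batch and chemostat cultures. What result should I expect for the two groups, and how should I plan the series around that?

The tempting expectation is that my two groups will separate again in my own cultures, one rising and one falling. That requires a slope's sign in one dataset to be a lasting property of the gene, and nothing in my plan establishes this before I build the strains.

Could the tags scramble the result? Some will, but validation against untagged protein covers that. Could replicate noise? Twenty-one samples over a threefold range should settle the strong slopes, although drawing on sign alone also admits nearly flat proteins whose labels are coin tosses.

The harder problem is error that all three replicates share. I really have seven conditions, each changing the environment along with growth rate. An enzyme induced by one poor carbon source gets a convincing negative slope without responding to growth generally. Cell size and envelope composition also change with growth, so extraction bias could produce smooth, repeatable trends. Being the newest dataset protects against neither, and a significance cutoff would retain both.

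Against that, I know that ribosomal proteins rise with nutrient-supported growth and many scavenging proteins fall. Those should reproduce, but they dominate proteome mass much more than they dominate a random gene list. My typical pick will be a less abundant protein with a less secure trend. My chemostats will also vary growth on a single nutrient, which need not mimic changing media.

So I expect the groups as drawn to differ on average but overlap heavily, with many flat or reversed members. I am fairly confident of that, though I cannot give a fraction. I risk spending eighteen months seeking what distinguishes two partly arbitrary lists.

I will hold the order for a week or two and fit the same regression to independent published wild-type datasets, including batch and chemostat series. Then I will draw at random only from genes with appreciable slopes of consistent sign across them. If that leaves fewer than 150 per side, I will build fewer strains.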